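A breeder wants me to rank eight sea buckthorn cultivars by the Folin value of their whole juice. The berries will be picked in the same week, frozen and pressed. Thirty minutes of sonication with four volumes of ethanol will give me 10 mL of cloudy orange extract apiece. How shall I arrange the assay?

I'll have to clear these samples, but the ranking is supposed to cover everything in them. Any separation undercounts a target that partly sits on the rejected side. Cultured mouse gut can look unresponsive for this reason, when the responding villi drop off and are discarded with the medium.

My fine solids probably hold reactive compounds even after extraction. Removing them early costs roughly 20 to 35% of the Folin signal, and the loss varies, so the breeder could reject the best cultivar.

The solids should therefore stay until the colour has formed. Centrifuging first at high speed is no escape, since it loses at least as much as filtering. I'll resuspend, react cloudy aliquots for equal times, filter through 0.22 μm Nylon 66 and read promptly at 760 nm, handling standards and blanks alike.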